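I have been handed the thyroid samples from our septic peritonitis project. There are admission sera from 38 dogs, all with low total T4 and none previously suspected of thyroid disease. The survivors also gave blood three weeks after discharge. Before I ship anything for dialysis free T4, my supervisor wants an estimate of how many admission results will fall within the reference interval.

I need a figure for dogs whose total T4 is already low. Quoting over 80% would borrow from sick dogs with normal total T4, whose free T4 is almost always normal too.

For now, I will say 41% to 97%, or about 16 to 37 dogs. That rests on limited, conflicting evidence, and nobody has isolated why laboratories differ. My first job is therefore to ask ours about severely ill euthyroid dogs with low total T4, under the kit and reference interval we will use.

If it offers only overall fractions, I can use p = 1 − f/t, with f for low free T4 and t for low total T4. Hypothetically, f = 0.16 and t = 0.40 would give 60%. I would be assuming few high results and no low free T4 without low total T4.

Measurement conditions could move the answer substantially, so I will pilot spare aliquots and stick to one laboratory and one thaw. Low admission values will not prove hypothyroidism. I will use the recovery samples to confirm euthyroidism, then report those dogs' admission proportion with an exact binomial interval.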